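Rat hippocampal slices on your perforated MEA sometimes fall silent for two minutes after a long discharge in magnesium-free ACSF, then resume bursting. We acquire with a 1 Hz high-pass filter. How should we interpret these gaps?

My best bet is postictal depression, in which adenosine, sodium pump activity and transmitter depletion suppress bursting without sustained depolarization. Submerged rat hippocampal slices in magnesium-free ACSF readily produce seizure-like discharges but rarely spontaneous spreading depolarization, even with flow on both sides.

Spreading depolarization is still the main alternative, since two minutes of silence fits and slices may behave differently with ACSF drawn through them. Your 1 Hz filter removes its defining feature, a negative shift lasting tens of seconds or longer, so the gaps alone cannot settle it. Less likely is amplifier saturation, which would show as clipping or loss of the normal baseline noise.

Start with your existing recordings by mapping when activity disappears at each electrode, using multiunit firing if available. Spreading depolarization travels at a few millimeters per minute, so electrodes 200 µm apart along its path should go quiet a few seconds apart, often after a brief flurry of spikes. The filter may also leave a small transient marking the wavefront. Postictal silence should begin almost simultaneously everywhere, although a wave that invades the CA3 pacemaker can also stop bursts across the slice.

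For the next experiment, record DC coupled if your amplifier allows it, or add a glass electrode in CA3 connected to a DC amplifier. Lowering the cutoff to 0.1 Hz helps reveal onset but still distorts the shift. Alternatively, image the slice at one or two frames per second with fixed exposure and look for a traveling change in brightness, using reflected light if the perforations interfere. Stimulating the Schaffer collaterals every 15 seconds also helps, since even the fiber volley disappears during the depolarization but generally survives postictal depression.

If these do prove to be spreading depolarizations and you want fewer, check oxygenation, flow and suction through the perforations to exclude hypoxia, then try 30 to 32 °C or adding back 0.1 to 0.25 mM magnesium. Until you know the cause, report the gaps as post-discharge suppression and analyze them separately, since including them in burst rates could mimic an anticonvulsant effect.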